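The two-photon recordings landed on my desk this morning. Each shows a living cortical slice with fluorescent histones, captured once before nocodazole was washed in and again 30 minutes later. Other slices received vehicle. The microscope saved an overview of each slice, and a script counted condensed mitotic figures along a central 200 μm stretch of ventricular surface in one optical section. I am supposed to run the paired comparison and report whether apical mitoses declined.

Using each slice as its own control feels safe, but those 200 μm may not contain the same cells twice. Nocodazole can flatten progenitors, leaving a thinner wall with an apical edge some 1.2–1.3 times as long. Cells would slide out of the counting region, costing me about 20% of the count through geometry alone. Pairing can't remove that.

I'll go to the overviews and trace the curved edge between landmarks visible at both times. The drug's after/before length ratio, divided by the vehicle's, gives s. **I'll multiply each post-drug density by s**, then compare the paired changes with vehicle, including the uncertainty in s and showing the raw numbers too.

Not every lab sees the same response, so I'll check these slices for thinning. I also need endfoot areas, because equal spreading out of the imaging plane would make the factor s².

Whatever change remains is the one to discuss. Two snapshots cannot separate fewer arrivals from slower mitotic exit, so that question would need continuous tracking.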